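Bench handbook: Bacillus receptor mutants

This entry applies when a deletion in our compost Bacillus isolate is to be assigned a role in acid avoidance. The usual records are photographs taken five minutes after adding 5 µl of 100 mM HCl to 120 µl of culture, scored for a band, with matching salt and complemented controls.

An acid drop can acidify the entire chamber, so bandless mutants may still sense gradients. Neither control detects this.

1. Supply 25–100 mM HCl from a microneedle, near 0.4 picoliters per minute into 270 µl, because this leaves bulk pH unchanged.
2. Film five seconds before insertion and 30 afterward, because escape takes seconds.
3. Compare swimmer counts, normalized to baseline, with wild type and a motile nonchemotactic strain, to distinguish escape from flow.
4. Include combined deletions before assigning receptors, because one can substitute for another.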